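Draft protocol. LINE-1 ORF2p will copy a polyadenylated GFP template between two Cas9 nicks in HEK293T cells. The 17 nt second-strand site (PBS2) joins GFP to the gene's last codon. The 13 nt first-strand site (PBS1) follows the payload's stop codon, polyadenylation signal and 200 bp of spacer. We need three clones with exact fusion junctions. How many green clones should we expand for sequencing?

Comments. Short pairing can fail to fix a start point when the enzyme is attracted elsewhere and accepts mismatches. ORF2p apparently starts on the poly(A) tail, and a 13 nt PBS1 can be only half clean, against roughly 80% at 30 nt. That would raise your clone count if the fusion lay there.

However, this error belongs to first-strand synthesis. Your fusion is at PBS2, where 17 nt can be expected to give around 95% clean reads, and the other join lies beyond the transcript's end. A routine handful is enough.

1. Keep both sites as drafted.
2. Expand about six green clones, allowing for ordinary culture losses.
3. Sequence the fusion junction as planned, and bank three correct clones.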